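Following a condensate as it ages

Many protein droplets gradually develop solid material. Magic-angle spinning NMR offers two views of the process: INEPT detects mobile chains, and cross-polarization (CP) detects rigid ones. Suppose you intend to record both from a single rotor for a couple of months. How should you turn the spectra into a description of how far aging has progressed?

Treat the signals as two measurements, each with its own fitted curve. It is tempting to make one the complement of the other, but droplets of one FUS fragment break that rule. Solid is detectable within hours of packing and spinning, yet weeks later INEPT is stronger and sharper than at the outset. The rise also occurs, more weakly, in the fragment's bulk phase. Experience differs from lab to lab, so find out what your own sample does.

Freeze a starting aliquot, then compare fresh, two-day and five-week spectra under identical settings, using an intensity reference and weighing the rotor to detect drying. Measure areas, because narrower peaks are taller anyway. Let CP start above zero, and do not convert uncalibrated signals into amounts.

When INEPT shows no gain beyond session error, fit what you observe. When it does gain, complete the series and compare the rotor contents with the aliquot on a peptide-resolving gel. New fragments warrant a sterile repeat with protease inhibitors. With intact protein and unchanged weight, report the gain as an aging feature of that sample.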